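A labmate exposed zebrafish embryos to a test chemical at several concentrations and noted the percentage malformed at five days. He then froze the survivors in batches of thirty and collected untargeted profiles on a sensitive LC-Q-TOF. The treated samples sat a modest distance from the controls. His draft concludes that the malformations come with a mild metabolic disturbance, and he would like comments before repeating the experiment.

Score and extract every larva separately in the repeat. His modest shift could reflect a small change in all the fish, or a large change in the malformed few diluted by siblings that resemble controls. The present tubes cannot distinguish these explanations, so the draft can claim only an average treatment effect.

He should raise embryos in individual wells, with vehicle controls from the same clutch, and select 8–12 survivors per condition, both normal and abnormal. Each is freeze-dried, bead-milled in 500 µL of 80% isopropanol and centrifuged. The only pool should be spare controls, diluted to one larva equivalent for quality control. Coloring a principal component plot by phenotype will then show whether malformed fish stand apart, though not whether metabolism caused their defects.

Thirty larvae are probably unnecessary for detection, since at this age more tissue need not mean more reliable features. Reports from different laboratories disagree on that point. He should therefore compare filtered counts and key metabolites from one, two and ten larvae before committing the clutch.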